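"Too fragile to detect" is the hasty verdict on ubiquitin linked to a protein's cysteine. In fact, with plenty of material and no reducing agent, its remnant can be identified by mass spectrometry after boiling, a gel and digestion. You need only some of the molecules to last.

Botanists face a similar temptation. Alkali removes the esters favoured by the pectin antibody JIM5, so why probe an alkaline extract? Yet JIM5 still binds, and in spikemosses, for unknown reasons, that extract gives most of the signal. Both times, damage is mistaken for erasure.

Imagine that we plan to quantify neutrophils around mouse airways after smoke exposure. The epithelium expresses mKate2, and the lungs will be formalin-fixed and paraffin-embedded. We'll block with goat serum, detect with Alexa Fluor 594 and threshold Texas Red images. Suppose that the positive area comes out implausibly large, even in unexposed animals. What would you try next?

Before you reach for more blocking serum, ask what we've assumed the preparation destroyed. Our counterpart to boiling or alkali is the trip through wax, and the thing we've written off is the reporter. Its spectrum lies close to the dye's, so epithelium would be counted as neutrophils, and healthy lungs would look inflamed.

Unlike those other survivors, this one is unwelcome, and we must avoid collecting it. Native mKate2 can stay fluorescent after formalin, embedding and dewaxing. So omit all antibodies, mount a section in DAPI, and compare it at identical settings with reporter-negative lung given the same treatment. Surviving reporter should appear as filled epithelial cells. If it does, stain new sections with Alexa Fluor 647, and verify that the reporter alone yields almost no area there.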